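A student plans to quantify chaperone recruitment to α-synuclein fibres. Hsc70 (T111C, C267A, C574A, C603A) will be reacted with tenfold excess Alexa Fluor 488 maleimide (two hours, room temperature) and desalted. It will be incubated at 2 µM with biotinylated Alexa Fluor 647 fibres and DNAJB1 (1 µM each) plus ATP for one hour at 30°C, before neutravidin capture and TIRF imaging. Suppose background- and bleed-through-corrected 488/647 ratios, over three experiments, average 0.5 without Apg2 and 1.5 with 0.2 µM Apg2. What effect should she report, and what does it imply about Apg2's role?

The comparison depends on whether a given 488/647 ratio means the same thing with and without Apg2. Incomplete labelling, detector sensitivity and any general effect of the Hsc70 mutations are shared, provided she uses the same protein batches and imaging settings. The things to examine are those that Apg2 itself changes.

One is the denominator, because Apg2 completes an active disaggregase and an hour at 30°C may remove some fibre. To explain the result alone, that would have to remove two thirds of the 647 signal while leaving all the Hsc70 signal in place. But subunits that leave take their binding sites with them, so shortening reduces both signals, and the ratio still measures loading on what remains. Nor should fibre loss greatly increase the free Hsc70 available, since Hsc70 starts in excess over α-synuclein. Disassembly mainly means that the measurement describes surviving, captured fibres. If heavily loaded fibres disappear first, she will underestimate recruitment.

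The other is dye behaviour on a more crowded fibre. Energy transfer from 488 to 647 would dim the donor, but by a broadly similar fraction in both conditions at the same fibre labelling density. Self-quenching among closely packed Hsc70 molecules would not cancel, but it would reduce the higher ratio and so shrink the effect. Neither is a plausible source of a threefold increase.

She should report that 0.2 µM Apg2 raises Hsc70 bound per unit of fibre about threefold, from 0.5 to 1.5, as a relative measure and not a molar stoichiometry. This implies that Apg2, at one tenth the Hsc70 concentration, promotes net loading of Hsc70 onto fibres, beyond simply releasing it through nucleotide exchange. Recycling Hsc70 from unproductive complexes for DNAJB1-directed loading would fit, although these ratios alone do not establish that route or demonstrate faster disassembly.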